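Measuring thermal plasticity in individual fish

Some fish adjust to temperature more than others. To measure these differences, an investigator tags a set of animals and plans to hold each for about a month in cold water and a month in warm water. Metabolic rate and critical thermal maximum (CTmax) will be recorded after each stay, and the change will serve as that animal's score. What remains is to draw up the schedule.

Most people would send half the fish through each order and average. Yet warm acclimation and testing can leave CTmax roughly a degree higher, and metabolism lower, after a month of cold, while cold history leaves no evident mark on warm readings. Averaging only halves this one-way bias.

Instead, test everyone cold first, keeping constant-temperature controls to reveal drift. If both orders are necessary, allow six to eight weeks for the warm-to-cold leg. The evidence comes from killifish alone and these precautions are untested, so compare the orders separately at each temperature.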